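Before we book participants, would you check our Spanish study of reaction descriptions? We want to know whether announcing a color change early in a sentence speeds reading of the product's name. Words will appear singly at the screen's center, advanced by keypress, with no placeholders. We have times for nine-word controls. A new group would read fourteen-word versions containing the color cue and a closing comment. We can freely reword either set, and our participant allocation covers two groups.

Use that freedom to make both sets fourteen words long, and collect the controls again.

My concern comes from online Czech reading, where sentences are masked, uncovered word by word and followed by typed answers. There, people given extended sentences spend about a quarter less time on unchanged words than people given short ones. A similar gap in your study would look just like the benefit you predict.

One guess is that the mask shows readers how much is coming, and your display hides that. However, differences between cohorts or setups could also contribute, and the gap has not been established either way for Spanish or central presentation. Hiding length therefore doesn't justify reusing your controls.

Replace the color cue with an uninformative phrase of the same word count, so the product's name occupies the same position. Give both versions the identical closing comment, even though it follows the name. Keep questions, fillers and trial numbers alike. Since this preserves your question at no extra cost, skip a separate length pilot and randomize participants between the matched sets in one recruitment period.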